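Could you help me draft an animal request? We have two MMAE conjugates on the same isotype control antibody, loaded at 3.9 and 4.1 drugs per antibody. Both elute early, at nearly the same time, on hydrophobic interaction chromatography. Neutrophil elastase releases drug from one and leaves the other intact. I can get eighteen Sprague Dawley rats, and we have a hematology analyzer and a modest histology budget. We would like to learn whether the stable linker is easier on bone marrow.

Most people would first inject once and bleed around day 5. With your pair, that risks a false negative. Acute suppression appears to follow hydrophobicity, which you have matched, while harm from cleavage seems to emerge over weeks of treatment.

Request 29 days, with six rats each for vehicle and the two conjugates. Above all, secure approval for four intravenous doses of 10 mg/kg, on days 1, 8, 15 and 22. Check beforehand that nonspecific plasma binding is comparable.

Run neutrophils and reticulocytes predose on days 8 and 22, then at termination on day 29. Name the late contrast between conjugates as primary. Spend the whole histology budget on terminal sternum and femur, scoring myeloid and erythroid cellularity.

Save plasma to verify equal antibody exposure. Free MMAE may run higher with the cleavable linker, as cleavage would predict.

If day 8 is quiet, carry on. If it shows a wide gap, revisit binding and clearance. This timing has only limited support, so look for late separation in both blood and sections. Even that would not identify elastase as the responsible enzyme.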